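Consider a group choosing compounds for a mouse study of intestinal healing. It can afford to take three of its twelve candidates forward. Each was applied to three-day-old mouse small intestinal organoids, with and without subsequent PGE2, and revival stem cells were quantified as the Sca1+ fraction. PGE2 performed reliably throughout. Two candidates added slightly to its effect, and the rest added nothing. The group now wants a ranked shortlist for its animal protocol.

The customary approach is to rank candidates by their gain over PGE2 and drop the rest, but here it could discard the best enhancer. Organoids activate YAP spontaneously during about their first three days. A compound that maintains this activity can be effective on Day 1 and lose its entire effect by Day 3. PGE2 acts at either age, so its reliability does not validate the negatives.

Postpone the shortlist and retest all twelve before altering any doses:

1. Add candidate or vehicle one day after plating, with 500 µM melatonin as a potentiation control.
2. Replace the treatments on Day 2, with or without nonsaturating PGE2, starting from 500 nM.
3. Measure Sca1+ percentages among live cells in all groups on Day 3.
4. Rank by (combination − PGE2) − (candidate − vehicle) across biological replicates.
5. Confirm the leaders by Clu expression, and measure cell death directly.

Dependence on early dosing is established for only one compound in organoids, and it may not carry over to animals. Comparing equal exposures begun on Days 1 and 3 will show which finalists share it.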